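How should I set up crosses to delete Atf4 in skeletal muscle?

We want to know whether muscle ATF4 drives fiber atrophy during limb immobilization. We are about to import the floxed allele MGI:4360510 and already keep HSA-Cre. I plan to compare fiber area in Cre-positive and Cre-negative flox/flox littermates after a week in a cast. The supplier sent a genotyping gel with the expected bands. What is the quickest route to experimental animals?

Hold the order. That allele has been reported to act as a null without Cre, because its loxP cassette disrupts the splice donor after exon 1. Both your groups could lack ATF4, so they would atrophy alike even if ATF4 matters greatly. Genotyping and recombination PCR would still look fine. The evidence is limited to one colony and protein from one tissue, but assume the allele is null until these checks show otherwise.

1. Ask the supplier how Cre-negative homozygotes compare with wild types, and request DNA and tissue. Read later users' methods sections too.
2. Sequence across each insertion and align it with wild-type Atf4. Inspect the splice sites, including those of noncoding exons. Removing a selection cassette may leave a damaged junction unrepaired.
3. If you import, intercross heterozygotes without Cre. Test the homozygote fraction at weaning against 25%, and watch for small eyes, low weight and poor survival.
4. Most importantly, blot induced samples from Cre-negative homozygotes and wild-type littermates. ATF4 is scarce at rest, so use stressed muscle or thapsigargin-treated myoblasts. Subtract background, normalize to loading, and calculate retained expression as induced homozygote signal divided by induced wild-type signal. Judge any shortfall against the spread among wild types.
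5. Confirm the stress with an ATF4-independent marker, such as PERK phosphorylation after thapsigargin. Check downstream targets, and test exon 1 splicing by RT-PCR. If induced wild types show no ATF4, fix the assay first.

A ratio near one, with normal mice and loss of protein after Cre, supports your design. An intermediate ratio means a hypomorph, which needs wild-type controls throughout. A ratio near zero rules out any muscle-specific conclusion, so switch to a validated allele or muscle-targeted knockdown. The line could still serve as a whole-body knockout, bred from heterozygotes and compared with wild-type littermates.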